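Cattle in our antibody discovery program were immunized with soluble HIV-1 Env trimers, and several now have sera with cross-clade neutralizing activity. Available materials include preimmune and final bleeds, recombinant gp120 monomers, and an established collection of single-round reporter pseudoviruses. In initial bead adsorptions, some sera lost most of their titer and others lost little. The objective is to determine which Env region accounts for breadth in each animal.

Adsorption data arise when immobilized protein captures some antibodies and the remainder are tested for neutralization. A retained titer thus shows only that the active antibodies escaped that preparation. Among broad human plasmas that depend on the N332 glycan supersite, up to about half may escape, for reasons that are unsettled. We will therefore never exclude this site on adsorption evidence.

1. Each serum will undergo three or four adsorption rounds, separately with gp120 from several strains it neutralizes. A control-to-treated ID50 ratio above two will count as depletion.

2. All sera will then be tested, unadsorbed, against single and double supersite glycan knockouts. This is the deciding test for N332, and doubles are included because antibodies may fall back on nearby glycans. We will require more than a twofold loss against the matched parent in over three backgrounds, preferably across subtypes.

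3. Apex mutants at 160, 166, 169 and 171 will run concurrently, since N160 alone misses many apex responses. Interface mutants will follow for unexplained activity. Successful depletion will exclude neither site.

4. Activity against the gp41 membrane-proximal region will require peptide competition on HIV-1 strains. A CD4-binding-site call will require competition of neutralization by a resurfaced core, as binding alone is insufficient. Weak depletion makes that site provisionally unlikely.

5. Each animal will be classified by median titer loss and the fraction of viruses affected, considering all assays. Consistent knockout effects will take precedence over failed adsorption. Mixed and undefined calls will be allowed, and all calls will remain provisional until antibodies are isolated, because mutations can change Env conformation.

Human results are inconsistent between groups, and their relevance to vaccinated cattle is uncertain. We will pair the adsorption and knockout findings for each cow and report what share of N332-dependent sera resisted depletion.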